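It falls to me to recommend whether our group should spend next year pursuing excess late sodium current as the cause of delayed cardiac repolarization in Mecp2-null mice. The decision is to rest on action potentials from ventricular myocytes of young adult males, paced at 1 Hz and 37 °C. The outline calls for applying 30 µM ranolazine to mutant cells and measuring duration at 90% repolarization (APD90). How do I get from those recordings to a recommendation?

The customary rule would be to go ahead if ranolazine shortens APD90 and drop the project otherwise, but that rule could discard a good target. Under these conditions, 30 µM ranolazine lengthens APD90 in both mutant and wild-type cells while inhibiting late current. It is no comfort that adult mouse ventricle has almost none of the potassium current IKr, since removing one off-target from consideration leaves the rest. Effects on other currents could explain the lengthening, though that has yet to be tested.

Here is what I need to do.

1. Above all, I'll replace ranolazine with 10 µM eleclazine, which is more selective and does shorten APD90 in this preparation.
2. I'll give wild-type littermate cells the same treatment. They can shorten by about the same percentage, so testing mutants alone could make an ordinary response look like correction of a defect.
3. For every cell I'll record a steady baseline and calculate 100 × (APD90 during exposure − baseline APD90) / baseline APD90. I'll compare those values with vehicle recordings of equal length in each genotype.
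4. I'll repeat the experiment with a chemically unrelated selective late current blocker. Eleclazine alone can't tell me which target produced the shortening.

If both blockers shorten APD90 beyond vehicle, I can say that late current contributes to it. If only eleclazine does, I'll hold the commitment until the discrepancy is resolved.

The proposed project makes a further claim, that the current is abnormally large, and a drug response doesn't establish that. For this I'll compare late current density between genotypes in sodium-selective voltage clamp, where our ranolazine is still a useful inhibitor. I'll recommend the year's work if the two selective blockers agree and the direct measurement shows more late current in the mutants.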